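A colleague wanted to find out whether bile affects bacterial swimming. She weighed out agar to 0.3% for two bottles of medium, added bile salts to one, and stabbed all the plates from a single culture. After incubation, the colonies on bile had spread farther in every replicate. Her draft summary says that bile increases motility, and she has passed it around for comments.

The data support only increased spreading, with the cause unresolved. Weighing out equal agar does not ensure equal firmness, because as little as 0.1% bile salts can leave the gel softer and easier to cross. She should move the treatment into the broth, gently wash treated and untreated mid-log cells, transfer them at once to matching plates without bile, and take early readings. That removes the gel difference, although a short-lived response could disappear too. Before concluding anything about swimming, she should also track cells in liquid during exposure, alongside untreated controls.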